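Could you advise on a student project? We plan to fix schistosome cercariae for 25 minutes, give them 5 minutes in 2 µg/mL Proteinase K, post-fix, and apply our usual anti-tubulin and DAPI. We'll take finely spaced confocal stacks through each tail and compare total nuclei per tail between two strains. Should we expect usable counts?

Overlapping nuclei would be the usual concern, but your closely spaced sections let you separate them in depth.

What caught my eye was the digestion, since opening a specimen can also strip out what a probe recognizes. Bacteria given EDTA to improve access can stop binding a wall probe, possibly because their surface layers come away. Your treatment often abolishes neural tubulin labeling, probably through epitope loss, while excretory cilia remain bright.

That could mislead you only if the answer depended on seeing nerves. You are counting every nucleus by its DNA, so a neuron counts whether its fibers stain or not.

Expect usable counts, and proceed unchanged. Just don't read dark nerves as missing or in need of more digestion. Imaging them with anti-synapsin would take 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, without protease, but your count needs no such change.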